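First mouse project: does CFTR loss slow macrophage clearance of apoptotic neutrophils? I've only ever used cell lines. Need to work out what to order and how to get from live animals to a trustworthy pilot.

Start with bone marrow macrophages from congenic Cftr knockouts and sex-matched wild-type littermates, aged 8 to 12 weeks. Avoid gut-corrected Tg(FABP-hCFTR) knockouts. They are easier to keep, but their macrophages express the human CFTR transgene, which could hide a defect. If intestinal obstruction is prohibitive, use LysM-Cre deletion of Cftr with Cre-matched controls, and measure deletion efficiency. Arrange ethical approval and training first, and practise on surplus wild types. Frozen transgene-free marrow from a CF lab is a good shortcut.

Order M-CSF, non-treated Petri dishes, a neutrophil negative selection kit, pHrodo Red succinimidyl ester, annexin V, a viability dye, cytochalasin D, and F4/80 and Ly6G antibodies.

Flush femurs and tibias, then culture for seven days in DMEM with 10% serum and 20 ng/mL M-CSF, feeding on day 3. Confirm deficiency in the macrophages by RT-PCR for both mouse and human CFTR. On day 6, isolate wild-type marrow neutrophils and age them overnight in low serum, checking that most become annexin positive with intact membranes. If they prove inconsistent, establish the assay with UV-treated Jurkat cells.

Add three labelled neutrophils per macrophage for 30, 60 and 120 minutes, then measure pHrodo in F4/80-positive, surface Ly6G-negative cells. Include cytochalasin and no-target controls. Confirm differences with a pH-insensitive dye, since CFTR might affect acidification.

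Use four to six mice per genotype to estimate variability, running blinded pairs with the same neutrophil batch and counting each mouse as one replicate. Freeze spare marrow for repeats.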